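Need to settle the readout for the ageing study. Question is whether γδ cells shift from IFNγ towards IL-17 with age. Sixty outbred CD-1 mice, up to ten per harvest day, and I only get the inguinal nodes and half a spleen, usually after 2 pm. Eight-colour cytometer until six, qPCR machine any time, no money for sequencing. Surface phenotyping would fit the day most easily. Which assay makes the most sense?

I'd use intracellular cytokine staining, fixing on harvest day and acquiring the next day. Surface proxies were largely defined in B6 and may vary between outbred mice, particularly NK1.1, while bulk qPCR can't tell you which cells made the cytokine.

- Plate about 2 million cells per well, keeping nodes and red-cell-lysed spleen separate.
- Stimulate for three and a half hours with PMA (50 ng/ml), ionomycin (1 µg/ml) and brefeldin A (5 µg/ml), alongside unstimulated wells.
- Stain for viability, CD3, TCRγδ, CD44, CD27 and CD45RB, fix for 20 minutes, wash and refrigerate in buffer.
- Next morning, permeabilise, stain IFNγ and IL-17A, and aim for at least 1,000 γδ events.

The catch is that plating at 3.30 means finishing around 8.30, although only on six or so evenings. Pilot on two or three spare mice, mix ages on every harvest day and keep stimulation time constant. Report absolute numbers as well as percentages, so you can distinguish IL-17 expansion from IFNγ loss.

If regular evenings are impossible, use CD27, CD44 and CD45RB surface staining, provided it agrees with cytokines in about six young and six old mice, and call the result a phenotypic shift. Save qPCR for supporting evidence from purified, stimulated γδ cells.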